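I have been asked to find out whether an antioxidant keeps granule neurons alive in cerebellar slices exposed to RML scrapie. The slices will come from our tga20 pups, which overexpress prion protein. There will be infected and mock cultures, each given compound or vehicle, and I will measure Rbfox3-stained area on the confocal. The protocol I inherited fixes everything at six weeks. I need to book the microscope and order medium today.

My first concern is whether there will be any damage to prevent by six weeks. In wild-type CD1 slices with RML there probably would not be. Prion load in that tissue levels off at about eleven weeks, and neuronal loss becomes detectable only around week twenty, much as in the living mouse. Those cultures need comparisons on days 140–168.

My pups, however, are tga20. The extra prion protein speeds up disease in both animals and slices, and the six-week endpoint was established for exactly this kind of tissue. The slow wild-type course is absent, so I will keep the protocol as written.

Three 1 mL changes a week for six weeks come to 18 mL per insert, plus overage. I will fix all four groups on day 42, image three granule-layer fields per slice and average them. As always, I will confirm that infected vehicle slices have less Rbfox3 area than mocks of the same age, then ask how much the antioxidant preserves. I am booking the confocal for week seven.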